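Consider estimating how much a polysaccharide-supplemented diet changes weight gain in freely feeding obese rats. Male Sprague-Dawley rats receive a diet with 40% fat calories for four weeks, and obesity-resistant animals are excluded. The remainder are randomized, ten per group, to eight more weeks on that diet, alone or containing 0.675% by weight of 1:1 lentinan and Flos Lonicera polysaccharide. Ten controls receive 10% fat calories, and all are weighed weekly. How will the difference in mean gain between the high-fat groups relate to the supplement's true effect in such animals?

The quantity sought is the total effect of offering the supplemented diet on weight gain in freely feeding, obesity-prone rats. The two high-fat groups share the same induction period and are then randomized, so they differ systematically only in the supplement. The low-fat group provides a reference but does not enter this comparison.

One concern is that the polysaccharides could reduce food intake through taste or satiety. This could matter in size: at roughly 20–25 g of food daily, a 5% reduction amounts to about 250–300 kcal over eight weeks, enough to shift gain by perhaps a few tens of grams. However, eating less would be a consequence of the supplement, and therefore part of its effect under free feeding. Intake records or pair-feeding would be needed to claim an effect independent of calories, but that is a different question. Simple dilution of the diet is minor, since 0.675% inclusion lowers energy density by less than about 1%.

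Excluding obesity-resistant rats might also seem to introduce bias, because animals selected for rapid early gain may subsequently gain less through regression to the mean. The exclusion precedes randomization, however, so this affects both groups equally in expectation and cancels in their difference. It restricts the conclusion to obesity-prone males, which are the animals of interest.

The difference in mean gain over the eight weeks after randomization is therefore an unbiased estimate of the supplement's true effect at this dose in such rats. The observed value may fall above or below the truth by chance, but the design gives no reason to expect systematic exaggeration or understatement. It includes any effect that operates through reduced eating.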